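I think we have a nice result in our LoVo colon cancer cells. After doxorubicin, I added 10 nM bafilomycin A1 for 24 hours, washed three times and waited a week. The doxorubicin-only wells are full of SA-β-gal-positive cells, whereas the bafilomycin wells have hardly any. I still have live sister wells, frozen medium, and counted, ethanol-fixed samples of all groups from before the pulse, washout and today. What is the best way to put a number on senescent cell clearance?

Rescore the experiment by DNA content, size and arrest, with no requirement for SA-β-gal, before claiming any clearance. Despite thorough washing, this pulse can suppress staining almost completely a week later in cells that retain other signs of senescence.

Stain your fixed samples with propidium iodide and RNase, and run at least 10,000 events each on a log scale. Gate out doublets without losing giant cells, and anchor 2C on untreated G1. Divide events above 4C by intact singlets, then multiply by the dish count. Show both figures at each time point, since bafilomycin slows diploid regrowth and can inflate the percentage.

Put EdU on the live wells for 24 hours. Count cells that stay unlabeled and surpass the untreated 95th percentiles for size and p21. Add a death assay, plus IL-8 and VEGF per cell from your medium.

These proxies still need validating in LoVo, so check that they broadly match staining after doxorubicin alone. If they persist after bafilomycin, your pale wells probably reflect assay interference. Keep some wells to watch for regrowth.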